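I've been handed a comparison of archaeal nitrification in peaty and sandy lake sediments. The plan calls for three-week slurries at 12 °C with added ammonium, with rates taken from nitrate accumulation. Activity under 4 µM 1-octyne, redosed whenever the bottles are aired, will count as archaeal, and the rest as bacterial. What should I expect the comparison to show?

The obvious worry is that peat releases ammonium and masks its consumption, but our rates come from nitrate. I'm less comfortable with assuming that a hindered activity has ceased, because any remainder lifts the baseline unnoticed. I remember that a protein tail mutated to prevent binding can still block its target, probably because it is tethered right beside it.

If our bacteria are similarly only weakened, both archaeal shares will read high. Whichever sediment is less well inhibited could look like the better archaeal habitat. I can't predict which: peat might sorb octyne, but that explanation is untested.

Redosed octyne can leave bacteria substantially active in stream sediment, so I should check lake material before trusting either number. Each sediment will get uninhibited, octyne, acetylene and no-ammonium bottles, with bacterial and archaeal amoA counted on days zero and twenty-one. Should bacteria grow and nitrate accumulate under octyne, I'll fit all four treatments to estimate each sediment's remaining bacterial activity. Until I have evidence of inhibition, I'll call the measurement octyne-resistant nitrification and state that it may include bacteria.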